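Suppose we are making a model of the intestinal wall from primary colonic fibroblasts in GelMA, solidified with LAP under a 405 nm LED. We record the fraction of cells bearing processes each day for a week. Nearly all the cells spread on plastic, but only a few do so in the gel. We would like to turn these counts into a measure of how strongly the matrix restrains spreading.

Load the cells with antioxidant before curing, using 5 mM N-acetylcysteine (NAC) for two hours at 37 °C, and then wash it away. The reason follows from what the counts contain.

Cells killed during embedding stay trapped and round, so approximately:

observed spread fraction = living fraction × spread fraction among living cells.

Blaming the matrix assumes that the living fraction is near one. Yet illuminated LAP must produce radicals to link GelMA, and these can also attack cells. Even a mild cure may therefore lower the count by killing. Scavengers in the mixture would compete with gelation, so protection belongs inside the cells. NAC, a scavenger that also feeds glutathione synthesis, provides it. The procedure follows.

1. Dissolve NAC in water at 163 mg/mL (1 M), neutralizing to pH 7 with sodium hydroxide. Dilute it 1:200 in medium for the two-hour incubation just before harvest. More is not necessarily better.
2. Clear external NAC with three PBS rinses, then detach and spin down.
3. Take up the pellet at one million cells/mL in 10% GelMA with 0.1 mg/mL LAP (0.01% w/v) in complete medium.
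4. Cure at once. Since dose = irradiance × time, a starting exposure of 5.5 mW/cm² for 120 seconds delivers 660 mJ/cm². Keep LAP and light as low as stiffness allows, and feed with ordinary medium.
5. At day 7, inspect for networks and stain live and dead cells. Measure the living fraction by annexin V/propidium iodide cytometry after 30 minutes in 3 mg/mL collagenase, as rescue is only partial.
6. If death persists, test LAP, light, both and neither without gel.
7. Compare ACTA2, CTGF, IL6 and LIF with monolayers to detect activation, although similarity cannot establish quiescence.

The radical explanation is inferred, and the recipe rests on pancreatic stellate cells kept for a week in roughly 10–20 kPa gels. Confirm it for colonic fibroblasts by running gels with and without pretreatment.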